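Chlorophyll fluorometry is meant to tell us whether algae can still photosynthesise. Its quickest reading, taken after a rest in darkness, reports the potential efficiency of whatever machinery still fluoresces. Long-stored algae can score well while sustaining no measurable electron transport in the light.

More generally, a test made at rest can miss a failure that appears only under working conditions.

**Exercise**

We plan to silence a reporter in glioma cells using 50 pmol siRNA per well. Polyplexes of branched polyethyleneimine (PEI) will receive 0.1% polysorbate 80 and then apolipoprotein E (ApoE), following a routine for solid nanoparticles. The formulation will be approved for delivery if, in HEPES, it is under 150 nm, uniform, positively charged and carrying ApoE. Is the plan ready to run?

**Solution**

Approval depends wholly on the resting state, which overestimates success whenever the task makes additional demands. The buffer tests match the algae's dark reading, and entering cells from culture medium matches electron transport in the light. An approved batch could deliver nothing, and a good siRNA might be discarded as ineffective.

The match is imperfect in one useful respect. The algae need a better measurement, whereas this plan also needs a different recipe. Polysorbate precoating abolishes uptake of PEI polyplexes, even though they look normal and bind more ApoE. They may dissociate in medium, but that remains unconfirmed.

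Delete the polysorbate step. Combine PEI and siRNA at a nitrogen-to-phosphate ratio near 7 in 10 mM HEPES, pH 7.2. After 30 minutes, add ApoE to 12.5 µg/mL and wait an hour. Approve formulations on uptake and knockdown, compared with uncoated polyplexes and free siRNA. Direct coating adds only about 15% to PEI uptake, so if silencing is inadequate, try a hydrophobic polymer, where the uptake gain can be around 70%.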